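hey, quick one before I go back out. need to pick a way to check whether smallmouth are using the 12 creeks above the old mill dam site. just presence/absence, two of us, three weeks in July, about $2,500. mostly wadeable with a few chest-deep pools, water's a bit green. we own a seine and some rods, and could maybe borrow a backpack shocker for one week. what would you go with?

I'd borrow the shocker, provided one of you is trained and your permit covers it. Do two or three creeks a day, shocking about 200 m of the best rocky habitat in each, and stop at the first smallmouth. Fish the chest-deep pools with rods, since they're too deep to shock safely.

Use the other two weeks to revisit blank creeks twice, trying new reaches. Take masks, and if you can see over about 1 m underwater, snorkel slowly upstream first, pools included. Even in slightly green water, that usually finds bass better than a small seine. Fish small tubes or spinners for an hour early or late, and seine the shallow margins for young of the year, which also suggest local spawning.

If the shocker falls through, snorkeling plus rods at all 12 is a sound plan. Use rods plus seine where visibility is under 1 m, and skip snorkeling if the green looks like a blue-green algae bloom. I'd save eDNA for the remaining blanks if money is left. Photograph catches, log effort, and report blanks as "not detected."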